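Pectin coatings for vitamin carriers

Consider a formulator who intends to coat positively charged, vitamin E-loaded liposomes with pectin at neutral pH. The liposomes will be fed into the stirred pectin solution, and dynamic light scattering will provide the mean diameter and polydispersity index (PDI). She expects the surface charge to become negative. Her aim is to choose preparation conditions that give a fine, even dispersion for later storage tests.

The significant detail is that vesicles and polymer carry opposite charges, so the speed at which they meet may affect the product. At bench scale, DPPC, cholesterol and stearylamine liposomes containing glycocholate are smaller and more uniform when added rapidly to anionic Eudragit S100. The effect is invisible between 5 and 50 µL/s, and zeta potential misses it. For pectin, this justifies a comparison that extends well beyond dropwise rates.

The formulator should measure one batch of dilute liposomes and divide it into nine portions. Three enter vigorously stirred excess pectin at 10 µL/s, three at 250 µL/s and three as a single rapid injection. She then compares diameter and PDI with the uncoated values. Rate can be disregarded only when neither rapid treatment improves them.

Continued aggregation calls for further dilution of the liposomes, followed by trials with both less and more pectin. Insufficient polymer causes clumping, yet raising the concentration of some polymers increases size. She should plan around 250 µL/s and adopt the treatment that gives the smallest, most uniform coated particles.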